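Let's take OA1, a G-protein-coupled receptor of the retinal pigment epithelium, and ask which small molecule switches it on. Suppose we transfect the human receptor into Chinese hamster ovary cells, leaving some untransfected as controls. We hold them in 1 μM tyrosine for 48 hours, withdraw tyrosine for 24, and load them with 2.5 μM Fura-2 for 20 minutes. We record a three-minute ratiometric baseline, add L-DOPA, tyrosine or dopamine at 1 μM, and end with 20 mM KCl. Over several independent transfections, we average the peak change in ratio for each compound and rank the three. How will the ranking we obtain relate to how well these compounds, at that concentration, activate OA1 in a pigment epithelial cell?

Fura-2 reports the calcium rise downstream of an activated receptor, and comparison with untransfected cells tells us how much of that rise depends on OA1. We might wonder whether an overexpressed receptor borrows G proteins that it would not use in the eye. But all three compounds meet the same receptor and the same machinery, so borrowed coupling would mainly change the size of their responses. To reverse the order, these closely related molecules would have to steer OA1 towards different pathways, which we have no particular reason to expect. Our ranking should therefore carry over to pigment epithelium, although the amplitudes will not, and compounds that give no response will simply tie.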